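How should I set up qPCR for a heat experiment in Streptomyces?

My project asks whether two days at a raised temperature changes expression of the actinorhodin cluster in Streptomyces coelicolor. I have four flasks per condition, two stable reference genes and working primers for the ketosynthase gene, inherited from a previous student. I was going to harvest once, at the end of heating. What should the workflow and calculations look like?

A qPCR signal comes from one short stretch of RNA, and reflects how often that stretch is transcribed and how long it survives. Promoters, termination and decay can vary along a cluster, even inside an operon. Heat might therefore lower your ketosynthase transcript while raising an exporter's and sparing a tailoring enzyme's. The most valuable change to your plan is to cover every gene.

1. List the act genes and label their roles in synthesis, tailoring, export or regulation.

2. Design an amplicon inside each, or obtain per-gene RNA-seq counts. If money forces a subset, include every role and transcription unit plus several synthesis genes, and limit your claims accordingly.

3. Harvest both groups before heating, during it and through recovery, at a fixed hour.

4. From those samples, measure actinorhodin per unit biomass and a stress indicator such as growth rate. These may trail the transcripts.

5. With efficiencies near 100%, use ΔCq = target Cq − mean reference Cq, and log2 fold change = control ΔCq − heated ΔCq. Plot each gene over time with confidence intervals. A cluster average could cancel opposite responses.

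6. Fit ΔCq ~ gene × treatment × time, with random effects for flask and RNA sample. Look for interactions involving both gene and treatment. One significant gene beside a nonsignificant one does not establish a difference.

7. Check whether heating shifts the Cq gap between apparently disagreeing genes, which removes reference error. Retest surprises with a second amplicon.

Report a cluster-wide response only when the genes agree. Otherwise, give individual results and note which track the pigment. A claim of no effect requires every interval to exclude a meaningful change.

Evidence on how often genes diverge is thin. If your ketosynthase proves to track the rest, it can serve alone in later heat experiments with this strain.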